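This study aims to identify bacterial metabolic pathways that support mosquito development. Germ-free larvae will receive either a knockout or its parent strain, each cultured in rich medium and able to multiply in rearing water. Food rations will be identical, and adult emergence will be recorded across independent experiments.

The primary analysis will compare every knockout with wild type at a starting density of 10³ CFU/mL, using a binomial mixed model with random effects for experiment and shared flask. Inoculation at 10⁸ will serve only to assess rescue, because it can erase real differences, probably by feeding the larvae. Bacterial counts in water and washed larvae will guide interpretation. Reduced emergence with normal counts will prompt complementation, while low counts will prompt intermediate doses. Because the best density is unknown, a pilot will first verify reliable wild-type development.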